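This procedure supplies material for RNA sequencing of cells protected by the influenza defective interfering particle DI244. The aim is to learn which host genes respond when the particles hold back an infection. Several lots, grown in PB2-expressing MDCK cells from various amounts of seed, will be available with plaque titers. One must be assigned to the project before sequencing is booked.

Lots are usually assigned by titer, but those seeded very sparsely titer normally with much less interfering RNA and over tenfold weaker suppression. You could end up sequencing poorly protected cells.

1. Prefer lots seeded near 0.01 plaque-forming units per cell, which suppress strongly.
2. Apply 125 μL per million non-complementing cells, alongside medium-only controls for reference.
3. Challenge at multiplicity 0.01, because heavy challenges obscure differences.
4. Plaque the 24-hour supernatants on non-complementing cells, which count only standard virus.
5. Assign the strongest suppressor, since RNA content alone cannot rank lots.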